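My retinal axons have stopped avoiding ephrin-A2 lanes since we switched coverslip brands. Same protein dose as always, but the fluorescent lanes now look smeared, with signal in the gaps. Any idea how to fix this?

Most likely the matrix isn't sealing against the new glass, so ephrin leaks into the gaps and the axons have no boundary to read. Go back to the old brand if you can borrow some, and keep the dose unchanged.

1. To improve the seal, sonicate the coverslips in ethanol, rinse well in water and dry completely. Lift dust off the matrix with tape, press it on, check contact from underneath and fill gently.
2. If the glass binds protein poorly, ephrin can spread during washing. Soak coverslips in 1 M HCl overnight, rinse thoroughly and, if needed, coat with 0.1 mg/ml poly-L-lysine, then rinse and dry before applying the matrix.
3. Unbound protein may also spread as you peel. Flush the channels three times with PBS first, then lift without sliding.

To tell these apart, print old, new and acid-washed new coverslips without cells. Image with the matrix on, after removal and after laminin coating. Signal between channels at the first step means leakage, while later smearing points to poor binding or rinsing. If the old glass smears too, replace the matrix.

Should the new glass still fail, print on plastic Petri dishes, which usually seal well. Once the lanes are sharp, confirm avoidance with temporal axons alongside an Fc control.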